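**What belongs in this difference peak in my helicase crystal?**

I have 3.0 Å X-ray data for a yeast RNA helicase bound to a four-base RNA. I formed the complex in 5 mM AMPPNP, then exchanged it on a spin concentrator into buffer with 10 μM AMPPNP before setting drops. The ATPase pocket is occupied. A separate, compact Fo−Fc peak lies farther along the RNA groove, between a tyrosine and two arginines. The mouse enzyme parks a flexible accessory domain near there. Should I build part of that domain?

**Best answer:** Try a second AMPPNP before any protein. Your groove was bathed in 5 mM nucleotide, and some may have stayed through the nominal 500-fold reduction. Copying the mouse model could turn a leftover reagent into a regulatory contact.

Start by writing down everything the sample met, each at its highest concentration, including crystallization and cryoprotectant ingredients. After exchange, C ≈ C_buffer + f × C_assembly, with f the fraction of the final volume that is original solution. Just 1% would put you at 60 μM. Don't dismiss binding with C/(C + Kd), either, because that requires equilibrium and an affinity you haven't measured.

Next, superpose a structure with longer RNA to see which positions your oligo leaves free. An aromatic ring and two arginines that normally grip RNA could also grip a lone nucleotide.

Compare the peak's size with the AMPPNP in the ATPase pocket. That molecule is roughly 0.5 kDa, against 8 kDa for a 70-residue domain, which should show helices or strands. If the peak is domain-sized or runs into a chain, test protein or RNA first.

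If it is isolated and matches, fit AMPPNP regardless of the filled pocket. Look for the base lying flat on the tyrosine and phosphates by the arginines or magnesium. Then try other additives and ions, especially any sulfate or phosphate. Judge them by omit maps, residual density and geometry, keeping your free reflections out of refinement.

Check also whether yeast conserves the accessory domain itself, since a similar core doesn't guarantee that.

Finally, compare related datasets at equal resolution. The peak should require both AMPPNP and an unfilled site. Support for this kind of retention is slight, so test it directly with crystals prepared without the analog or with a substitute.

If the fit survives, describe it as consistent with AMPPNP, probably left from assembly at 5 mM, and attach no mechanism. If it stays unclear, leave it unbuilt.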